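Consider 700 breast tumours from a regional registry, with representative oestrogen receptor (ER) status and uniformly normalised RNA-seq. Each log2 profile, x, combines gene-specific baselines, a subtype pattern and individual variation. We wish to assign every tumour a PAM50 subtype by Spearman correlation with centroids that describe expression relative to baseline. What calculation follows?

Estimate the baseline from whole-cohort subtype means. A call maximises corr(x − r, c) over centroids c, so changing the reference r flips near-ties. Medians from random subsets vary, even for large ones, so they serve only to initialise.

Obtain provisional labels using medians from 60 ER-positive and 40 ER-negative tumours. Let mₖ be the mean x of all tumours labelled k. For K subtypes, excluding Normal-like if scarce, set r* = (m₁ + … + mₖ + …)/K, summing over all K. This cuts between-run disagreement from about 5% to 1–2%. Report calls from x − r*, and retain r* for identically processed tumours.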